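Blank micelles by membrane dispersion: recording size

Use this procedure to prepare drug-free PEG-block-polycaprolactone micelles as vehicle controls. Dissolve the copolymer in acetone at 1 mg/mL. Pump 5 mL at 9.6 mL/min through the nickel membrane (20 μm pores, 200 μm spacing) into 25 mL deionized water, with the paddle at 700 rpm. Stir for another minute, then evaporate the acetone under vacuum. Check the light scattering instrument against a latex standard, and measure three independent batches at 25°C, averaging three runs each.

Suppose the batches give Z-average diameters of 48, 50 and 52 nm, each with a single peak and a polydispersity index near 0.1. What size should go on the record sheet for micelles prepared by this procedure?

Let's start with what sets the size. As acetone mixes with water, the polycaprolactone blocks collapse into cores and the PEG forms a corona. Our pores are 20 μm wide, about 400 times the particle diameter, so they introduce the solvent without moulding the micelles. We might therefore wonder whether stirring alone would give the same size. It might, and we would need a direct-injection comparison before crediting the membrane. But we are only recording what this procedure produces, so even an identical result without the membrane would leave our number unchanged.

Next we consider leftover acetone, which could swell the cores or raise the viscosity above the value the instrument assumes. We start at about 17% by volume, which would matter, but acetone comes off readily under vacuum. A remaining trace should shift the diameter by roughly a few percent at most, comparable to our batch spread.

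With single peaks, low polydispersity and three batches in agreement, we can record a Z-average hydrodynamic diameter of 50 ± 2 nm (mean ± standard deviation, three independent batches), with a polydispersity index near 0.1, measured by dynamic light scattering in water at 25°C after acetone removal.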